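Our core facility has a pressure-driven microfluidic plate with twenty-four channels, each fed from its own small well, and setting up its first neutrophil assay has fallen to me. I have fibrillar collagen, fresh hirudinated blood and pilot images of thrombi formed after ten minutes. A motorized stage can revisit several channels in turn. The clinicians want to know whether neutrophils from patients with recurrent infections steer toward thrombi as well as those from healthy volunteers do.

Well capacity is my first concern, because blood must keep flowing throughout the movie. Topping up with buffer or releasing the pressure would slow healthy neutrophils and erase their upstream preference, making volunteers look defective. The cue probably depends on continued thrombus growth.

I will calibrate the pressure to give 100 s⁻¹ and load prelabeled whole blood for ten minutes of growth and twenty of tracking, plus dead volume. Healthy cells must show an upstream bias before I interpret any patient. Evidence on washout is limited, so I will measure its effect in a spare channel.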